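A blank blot for the marker CD81 could easily be read as "no vesicles". Yet mouse B cells given only interleukin-4 release vesicles on which, of three customary markers, just CD9 is reliably detected. The reason is unknown, but choosing the wrong marker can get a good preparation discarded.

My other reading concerned tracking excited molecules by ejecting their electrons with light. A lingering intermediate can leave no trace, perhaps because it takes more energy to ionise than the pulse provides, and so a step drops out of the account. In both cases, something real goes uncounted because the test suits another version of it.

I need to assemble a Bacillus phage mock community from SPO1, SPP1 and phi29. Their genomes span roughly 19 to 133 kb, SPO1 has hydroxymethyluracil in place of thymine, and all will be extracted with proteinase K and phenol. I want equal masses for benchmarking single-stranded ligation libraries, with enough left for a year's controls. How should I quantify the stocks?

Whichever assay I choose must respond equally to different chemistries. A dye would be my single marker or my light pulse, and SPO1 the version it might miss. I'd then add too much SPO1 and record a library bias that wasn't there. Unlike a missing band, a partial response would look entirely believable.

The precedent is T4, whose glucosylated, hydroxymethylated DNA apparently reads about threefold low on Qubit, probably through dye interference. Ligation recovers it fairly well, at roughly two to three and a half times its nominal share, while multiple displacement amplification depletes it drastically. SPO1's modification is different, so I can borrow the suspicion but not the number.

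I'll remove phenol, RNA and free nucleotides, then measure each stock by absorbance and fluorescence. If SPO1's absorbance-to-dye ratio matches the other two, the dye will do. If it is well above theirs, I'll pool by absorbance.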